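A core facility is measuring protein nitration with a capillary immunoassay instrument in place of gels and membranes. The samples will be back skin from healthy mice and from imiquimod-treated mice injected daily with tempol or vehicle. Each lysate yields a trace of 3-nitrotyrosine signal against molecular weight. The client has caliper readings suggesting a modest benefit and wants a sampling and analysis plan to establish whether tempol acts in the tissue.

Skin 3-nitrotyrosine reflects recent tempol exposure, falling within 30 minutes of a dose and returning to diseased levels by 24 hours, even when pathology improves. Changing the detector cannot recover a difference that has left the tissue.

To see how this could arise, let N be nitrated protein, formed at rate P and removed with rate constant k:

dN/dt = P − kN.

If removal were negligible, N would accumulate, and every dose that lowered P would leave a lasting deficit. Next-day collection assumes this. If removal is fast, N instead follows P/k, dropping while tempol is present and recovering as the drug clears and inflammation continues. Fast turnover is an untested explanation, but the rebound alone dictates the procedure.

1. Anchor collection to an injection, which matters most. Take the final caliper readings, dose, and euthanize 30 minutes later. Use a separate cohort if acute dosing could disturb other readouts.
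2. Because N changes with time, stagger injections to equalize the interval. Give vehicle on the same schedule, match the time since cream application, and snap-freeze skin immediately.
3. To test persistence, collect additional tempol and vehicle groups at 24 hours.
4. Extract in 2% SDS with protease inhibitors, then dilute to the instrument's detergent and protein limits. Many proteins are nitrated, so calculate S as the area across the whole protein trace divided by the loading control signal.
5. Verify that S is higher in diseased vehicle skin than in healthy skin.
6. At each time, calculate R = mean S with tempol / mean S with vehicle, with a confidence interval. Report the collection time alongside it.

An R below one early and near one the next day indicates transient suppression. The timing rests on limited, semiquantitative evidence, so add intermediate collections if you need the peak or duration.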